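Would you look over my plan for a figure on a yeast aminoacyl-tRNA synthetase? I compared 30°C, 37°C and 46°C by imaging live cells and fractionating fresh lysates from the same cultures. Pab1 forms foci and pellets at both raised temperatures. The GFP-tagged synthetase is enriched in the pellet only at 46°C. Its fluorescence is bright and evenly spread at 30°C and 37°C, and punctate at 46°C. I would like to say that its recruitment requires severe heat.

The natural first move is to plot native pellet enrichment next to the microscopy, and here that is the right one. A negative pellet can mislead when cells contain mild-heat foci that come apart on lysis, which can happen even as Pab1 sediments. In that case you would crosslink the cells before opening them. Your synthetase is evenly distributed in living cells at 37°C, so there are no visible foci for extraction to destroy, and the two measurements agree.

Build the figure from your existing material. Score the fraction of cells with synthetase foci using one threshold for all conditions, ideally with the file names hidden. For the blots, divide the loading-corrected pellet signal by the supernatant signal and normalize to the unstressed culture. Show independent cultures as separate points, with Pab1 alongside to demonstrate that the cells responded at 37°C.

State that recruitment was detectable only at 46°C under the exposure times tested, citing both imaging and fractionation. Check overlap with Pab1 at that temperature before labeling the puncta as stress granules.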